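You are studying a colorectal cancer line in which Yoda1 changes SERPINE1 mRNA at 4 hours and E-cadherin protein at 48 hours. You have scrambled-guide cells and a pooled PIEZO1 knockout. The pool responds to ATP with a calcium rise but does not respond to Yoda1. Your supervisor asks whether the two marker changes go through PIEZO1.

**1. What can you predict about the markers in the knockout?**

Neither outcome is assured. Removing PIEZO1 frequently eliminates Yoda1 effects, including those measured four days later. Yet prolonged exposure may engage routes that brief calcium imaging misses, so an early transcript response could shrink sharply while a later protein change only partly reverses. Published findings are mixed, and you must check these cells directly.

**2. How would you find out?**

Treat both genotypes in parallel at several doses, with vehicle at each harvest, on at least three independent occasions. Separately for each marker, compute R = log(treated/vehicle in knockout) / log(treated/vehicle in control). This is the share retained, so values near zero support dependence. Give a confidence interval, since weak control responses make R unstable, and test the genotype-by-treatment interaction with experiment as a block.

**3. If E-cadherin still falls, is the effect off-target?**

It may be, but functional cells within the pool could also explain it. Genotype the pool, confirm with siRNA, and repeat in validated null clones before deciding.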